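When a blot band survives mutation of a protein's only perfect kinase motif, a hasty reader decides that the site was never phosphorylated. But motif antibodies also detect imperfect matches, so sites omitted from the candidate list can be sustaining the band.

Discarding root DNA for poor absorbance ratios is similarly premature. Soil-kit extracts can fail that test and still amplify, because the absorbing contaminants needn't inhibit PCR. Each rule insists on something that a true positive can do without.

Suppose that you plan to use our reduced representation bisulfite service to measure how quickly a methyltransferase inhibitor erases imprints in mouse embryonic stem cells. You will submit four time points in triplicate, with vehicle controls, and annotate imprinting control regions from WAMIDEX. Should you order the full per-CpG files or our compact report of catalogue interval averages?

The compact report insists on a listed position, and silently drops informative sites that lack one. Like imperfect motifs or impure extracts, CpGs just outside an interval may be exactly what you need. Without them, you could overlook a responding locus or blame its library.

We recommend the full files. Catalogue intervals occasionally break up or stop short of the real imprinted region, excluding nearly all its well-covered sites. Before fitting rates, view the gaps and 1–2 kb on each side. Merge or extend only through runs that stay near 50% in vehicle and fall severely across late treated replicates, confirming them with allele-specific data because the inhibitor also demethylates nonimprinted DNA. Apply those boundaries to every time point, and report results with and without the revisions.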